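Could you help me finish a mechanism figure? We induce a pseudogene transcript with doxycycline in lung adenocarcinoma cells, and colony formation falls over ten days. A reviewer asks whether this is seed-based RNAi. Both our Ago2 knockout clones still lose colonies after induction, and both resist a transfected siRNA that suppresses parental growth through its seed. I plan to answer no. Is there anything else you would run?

I would first run inducible positive controls. Cells without Ago2 can resist a transfected siRNA yet respond to expressed shRNAs, plausibly through other Argonautes. Not every lab sees this, so find out whether your clones do.

Put at least two established seed-acting shRNAs and a scrambled hairpin into comparable doxycycline vectors. Select identically, induce for ten days and verify expression. Normalize colonies to the corresponding negative control within each clone and the parental line.

If the knockouts restore colonies with the shRNAs but not the pseudogene, tell the reviewer you have evidence against RNAi. If the shRNAs still suppress colonies, say that Ago2 is not required in this line and RNAi is unresolved. That is also all you can say today.

Should the controls persist, delete Ago1 and Ago3 as well, retest, measure Ago4 and try another line. Then sequence Argonaute-bound RNAs from T6B peptide pulldowns of pseudogene and empty-vector cells, and test abundant pseudogene fragments of 18–25 nucleotides as siRNAs.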